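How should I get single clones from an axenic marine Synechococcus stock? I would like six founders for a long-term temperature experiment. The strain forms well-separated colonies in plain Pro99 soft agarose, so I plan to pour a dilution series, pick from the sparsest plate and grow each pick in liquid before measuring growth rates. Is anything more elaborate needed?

Your plan is fine. Pour plates cause trouble when the starting culture contains heterotrophic bacteria, which often come along with the picked colony. For such cultures, drying dilute spots on a 0.2 µm filter over agar seeded with helper bacteria can give clean colonies, depending on the strain.

Your stock is already axenic, though, and it forms colonies unaided. You have no contaminants to exclude and no need for helpers. Use normal sterile technique, pour the dilution series and take six well-isolated colonies as your founders.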